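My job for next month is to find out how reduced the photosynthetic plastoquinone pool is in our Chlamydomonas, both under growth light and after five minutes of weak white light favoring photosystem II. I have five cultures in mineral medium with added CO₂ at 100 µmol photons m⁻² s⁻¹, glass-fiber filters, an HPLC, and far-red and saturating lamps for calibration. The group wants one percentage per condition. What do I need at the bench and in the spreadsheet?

I can't treat the saturating sample as the most reduction possible. In a CO₂-supplemented strain grown this way and illuminated on filters, it leaves about half of total plastoquinone (PQ) reduced, whereas both of my conditions give roughly two-thirds. Blocking plastoquinol (PQH₂) oxidation with DBMIB barely moves the reference, so that control would give me false comfort. The extract includes stored PQ, which the usual scaling assumes makes a fixed contribution. Exchange with that store in the light is the likely explanation for the excess.

My steps will be these.

1. I'll collect 10–15 million cells on each filter.
2. For the oxidized reference, F_ox, I'll give ten minutes of far-red light above 700 nm at 50 µmol m⁻² s⁻¹. For the reduced reference, F_red, I'll give 30 seconds of white light at 2,000 µmol m⁻² s⁻¹.
3. From every culture I'll pair a saturated filter with one given my most reducing light for its normal duration, matching their handling time. Since either condition could be the more reducing, I'll pair both.
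4. I'll grind each filter rapidly in dry ice-cold ethyl acetate with its treatment light still on.
5. I'll measure PQH₂ by HPLC in aliquots with and without 5 mM NaBH₄. Borohydride reduces all the PQ, so the untreated amount divided by the treated amount is F = PQH₂/(PQ + PQH₂).
6. I'll compare F within pairs. If the experimental filter is consistently higher, the reference isn't our ceiling.
7. I'll calculate the index as 100 × (F − F_ox)/(F_red − F_ox). Dividing by about 0.3 inflates error, so a slight overshoot may settle nothing.

As a first way of handling an overshoot, I'll try putting F in the first column, labeled as a fraction of total PQ, because it doesn't depend on either reference. The index goes in the second column exactly as calculated, however far past 100 it runs.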